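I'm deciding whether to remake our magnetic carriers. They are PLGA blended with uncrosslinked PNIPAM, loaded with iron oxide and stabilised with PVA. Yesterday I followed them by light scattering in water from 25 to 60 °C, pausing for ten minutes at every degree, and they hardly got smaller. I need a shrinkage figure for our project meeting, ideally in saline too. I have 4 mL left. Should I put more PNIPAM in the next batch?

Test a fast jump before reformulating. Your programme averaged under 0.1 °C/min, and uncrosslinked PNIPAM particles stay much larger when they cross their transition slowly. That can hide nearly all of a twofold drop in diameter, and longer pauses are unlikely to reveal it.

Take a fresh aliquot in water at yesterday's concentration and read it five times at 25 °C. Drive it to 60 °C without stopping, at 10 °C/min or more, and log the sample's actual rate. After about 30 seconds, once it is steady, read five times again. Do three to five cycles, checking recovery at 25 °C each time.

Present 100 × (1 − hot diameter/cold diameter) alongside the rate, distribution weighting, medium and time since heating. Keep stepped runs for locating the transition.

For saline, take the hot readings promptly and compare them with water. Salt can keep hot PNIPAM aggregating for hours, although this is untested for PVA-stabilised blends.

If the jump also does little, review your PVA content, since PVA-poor formulations may barely respond.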